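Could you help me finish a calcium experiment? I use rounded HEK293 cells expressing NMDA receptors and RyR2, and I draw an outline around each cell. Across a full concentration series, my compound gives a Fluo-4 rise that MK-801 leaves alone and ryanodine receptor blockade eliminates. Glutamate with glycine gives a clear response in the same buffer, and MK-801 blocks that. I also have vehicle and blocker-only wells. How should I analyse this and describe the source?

Your existing outlines will do. This inhibitor pattern can mislead in cultured neurons, where measuring cell bodies leaves out dendrites rich in NMDA receptors. Your rounded HEK293 cells have no dendrites, so each outline already takes in the receptor-bearing membrane along with the stores. The glutamate control also shows that you can see receptor influx and that your MK-801 works.

First, subtract background and calculate (F − F₀)/F₀ for each cell, taking F₀ from the period before addition. Read the early rise and the plateau, and average the cells within each well.

Next, at each concentration that gives a clear response, calculate fractional block as 1 − (compound with blocker − blocker alone)/(compound − vehicle). Summarize across independent experiments, with confidence intervals.

If the values are near zero for MK-801 and near one for store blockade, report that the rise depends on ryanodine-sensitive stores, with no detectable NMDA receptor contribution in these cells over the tested range. You need no additional regions or isotope assay to support that statement.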